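Dear Student,

Beer brewed from fungus-infected malt can contain an ion at m/z 323.139, just right for the familiar plant compound coumaroylserotonin. Yet it belongs to an isomer with one oxygen on the other side of an amide bond. Weighing the whole molecule cannot reveal this, but breaking it and examining the pieces can.

Similarly, a protein of six subunits can leave a sizing column where four would be expected, because shape and dissociation also affect its passage. In each case, two things yield one number, and the analyst picks the familiar name. Now consider your plan.

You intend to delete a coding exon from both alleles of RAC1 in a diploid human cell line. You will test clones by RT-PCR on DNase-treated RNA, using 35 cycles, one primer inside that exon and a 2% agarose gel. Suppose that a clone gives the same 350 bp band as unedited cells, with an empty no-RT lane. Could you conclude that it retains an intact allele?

Your 350 bp is a lone number too, like the ion's mass or the column's estimate, and RAC1 is the familiar name. The possible isomer is a retrocopy, a spliced mRNA written back into the genome elsewhere. It could keep both primer sites through your editing, and its RNA would leave the no-RT lane empty. You might throw away a successful clone.

So you could not conclude that yet. True knockouts of mouse Rap1a give full-sized bands for this reason, though in your cells it is only a suspicion. A better mass measurement rescues the protein chemist, but your products may really be equal in length, so follow the beer analyst and break them.

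First search human assemblies with the spliced sequence, align any intronless matches, and find a restriction site unique to the parent. Digest products from edited and unedited cells, with pure parental product to confirm complete cutting. A true null should give no parental fragments. Then sequence several cloned products and match each to its locus.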